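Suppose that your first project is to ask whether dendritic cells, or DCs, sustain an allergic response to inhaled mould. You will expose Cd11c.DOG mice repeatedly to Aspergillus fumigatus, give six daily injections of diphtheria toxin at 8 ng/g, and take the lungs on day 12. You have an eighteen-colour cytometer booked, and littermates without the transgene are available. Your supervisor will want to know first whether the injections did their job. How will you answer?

Most of you would count MHCII+CD11c+ cells. That count will not fall, even with perfectly good toxin, and narrowing it to CD11b+ DCs won't help. Conventional DCs do decline, but CD64+ inflammatory DCs climb above control levels. They sit inside both gates and make up the difference.

So the most important thing you can do is split the gate. Alongside MHCII and CD11c, stain for XCR1, CD11b, Mgl2 and CD64. Now you can count XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs individually. With a spare channel, CD26 is a workable addition for telling cDC2s from the CD26-low inflammatory cells.

Next, take out macrophages using MerTK and Siglec-F. Please don't throw away everything bearing CD64, because the DCs that increase would go with it.

Those wild-type littermates are your controls, and they get the same mould and the same toxin. Plot every subset as both a number and a proportion, next to the totals.

Then confirm that the toxin acted. You should lose cDC1s, plasmacytoid DCs and alveolar macrophages. Expect interstitial macrophages to stay.

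Where do the extra CD64+ cells come from? We don't know. They might be new arrivals, or surviving cDC2s might lose Mgl2 and acquire CD64. So you can't claim that every missing Mgl2+ cell died.

As for the allergy, eosinophilia falls, as do type 2 and type 17 cytokines from CD4+ T cells. Neutrophils go up, so don't read type 17 activity from them. Nor can you credit one subset when several change together. Mgl2-DTR is narrower and lowers type 2 but not type 17 cytokines, although it too reduces several other DC subsets.

Finally, make your call. If cDC1s and alveolar macrophages survive, check toxin, dosing and genotype. If totals and subsets drop with no CD64+ gain, nothing is being masked. If conventional subsets drop and CD64+ DCs climb, tell your supervisor that the toxin worked, and show both changes.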